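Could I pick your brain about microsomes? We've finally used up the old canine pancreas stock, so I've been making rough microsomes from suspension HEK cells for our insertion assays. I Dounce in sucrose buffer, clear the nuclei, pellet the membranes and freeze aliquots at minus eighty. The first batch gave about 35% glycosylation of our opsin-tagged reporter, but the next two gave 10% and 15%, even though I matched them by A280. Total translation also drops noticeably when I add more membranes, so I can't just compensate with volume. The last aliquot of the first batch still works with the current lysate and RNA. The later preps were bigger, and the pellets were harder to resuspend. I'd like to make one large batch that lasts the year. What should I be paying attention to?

My best bet is that scaling up gave you less active ER per A280 unit. That reading largely reflects ribosomes and other contaminants, and the good aliquot clears your lysate and RNA. I'd address these in order:

1. Keep the original geometry. Overloaded Dounces and big, hard pellets give poor breakage and clumped membranes. Use three to four volumes of buffer per cell pellet, check breakage with trypan blue, and clear twice so no nuclei carry over. Use more tubes, and resuspend gently but completely with a small Dounce.
2. Wash away inhibitors. Trapped cytosol and excess magnesium can depress translation. Pellet through a 0.5 M sucrose cushion at about 100,000 g for an hour, then resuspend in 250 mM sucrose, 20 mM HEPES pH 7.4, 1 mM magnesium acetate and 1 mM DTT.
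3. Remove competing mRNA. Treat with micrococcal nuclease, starting around 150 U/ml with 1 mM calcium chloride for ten minutes at room temperature. Stop with 2 mM EGTA before the wash, and include RNase inhibitor in translations.
4. Harvest healthy cultures. Aim for mid-log growth and over 95% viability, since bigger cultures easily overgrow.

To tell these apart, blot equal A280 amounts of all three batches for Sec61α or ribophorin I, using just a little of the good one. A weaker signal means less ER, while a similar signal suggests clumping, damage or inhibitors. Then compare a poor batch untreated, washed, and nuclease-treated plus washed, with a buffer-only control. Titrate each and score both glycosylation and total translation, since even good microsomes inhibit eventually.

For the year's supply, make several preps at the original scale, hold them on ice while you assay them, and pool only the good ones. Snap-freeze single-use aliquots at an A280 of about 50, measured in 1% SDS, and set the working dose using a thawed one. If activity stays poor, fresh digitonin-permeabilised cells are a dependable fallback.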